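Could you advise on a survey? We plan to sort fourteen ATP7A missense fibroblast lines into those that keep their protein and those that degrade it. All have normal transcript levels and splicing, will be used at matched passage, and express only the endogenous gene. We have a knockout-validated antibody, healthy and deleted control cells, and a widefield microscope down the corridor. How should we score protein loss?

Most people would worry that a missense change secretly disrupts splicing, but your RNA information covers that.

I would ask instead whether the handiest readout needs two things to be true when you care about only one. Whenever it does, failures of the second get booked as failures of the first. Rats recovering from spinal injury are timed on a rotating rod, for example, but staying on takes willingness as well as ability. Scoring refusals as zero makes capable animals look disabled.

Your microscope has a comparable condition. Endogenous ATP7A shows up mainly because it is packed into the trans-Golgi network, and even healthy protein becomes very faint when copper spreads it out. A variant that cannot gather there can look just like your deleted control. Scoring by staining would inflate your degraded group and hide trafficking defects inside it.

So let a Western blot decide protein loss. If you stain first, use a Golgi marker, examine copper-chelated and copper-loaded cells separately, and label lines blank in both as unresolved. Given normal RNA, suspect failed Golgi localisation first. Blot every such line alongside both controls. A normal band puts it in the group that keeps its protein, and only a weak or missing band makes it a candidate for degradation.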